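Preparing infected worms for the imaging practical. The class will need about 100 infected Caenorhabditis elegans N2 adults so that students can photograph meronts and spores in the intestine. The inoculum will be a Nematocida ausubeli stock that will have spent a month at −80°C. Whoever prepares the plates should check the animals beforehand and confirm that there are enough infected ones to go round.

Use the frozen stock. A month at −80°C matters when you are asking whether a species can be infected, because stored spores can miss a barely susceptible host such as Oscheius tipulae. This practical needs only N2, which is permissive, and such spores still infect essentially every animal.

1. Grow uninfected N2 to the L4 or young adult stage, so that the animals will be adults on the day of the class.
2. Thaw an aliquot and count the spores, so that every plate receives the same dose.
3. Add 5 million spores in 100 µl of water to each 6 cm plate of 20 animals. Set up six plates to allow for losses during mounting.
4. Keep one further plate free of spores, which gives students a healthy intestine for comparison.
5. Incubate for 72 hours at 23°C, then examine a few animals for meronts and spores to confirm that the infection has taken.

Since no species will be declared uninfected, skip fresh purification and prepare the class plates from the freezer.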